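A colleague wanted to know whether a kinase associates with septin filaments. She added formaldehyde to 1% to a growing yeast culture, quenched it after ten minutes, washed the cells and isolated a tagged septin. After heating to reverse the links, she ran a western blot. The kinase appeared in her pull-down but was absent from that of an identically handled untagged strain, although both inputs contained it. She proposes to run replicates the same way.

Her procedure is sound, and she should repeat it as proposed. The combination of filaments and 1% formaldehyde deserves a moment's thought, because that concentration can clump purified proteins and disturb ordered assemblies in as little as ten minutes. Had she isolated the septins first and treated them in buffer, I would have suggested an NHS ester such as BS³, with a scattering comparison against untreated material.

However, she added the reagent to a growing culture. The septins met it within whole yeast cells, and the excess was gone before they were extracted. This is the setting for which the recipe was intended, so there is no reason to import the lower doses used for purified samples. Doing so could cost her a weakly bound partner.

The blot can be read in the ordinary way. The inputs show that the kinase was available in both extracts, and the untagged strain argues against nonspecific binding to the beads. If independent cultures agree, she can report association with septin complexes, remembering that a pull-down does not establish direct contact.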